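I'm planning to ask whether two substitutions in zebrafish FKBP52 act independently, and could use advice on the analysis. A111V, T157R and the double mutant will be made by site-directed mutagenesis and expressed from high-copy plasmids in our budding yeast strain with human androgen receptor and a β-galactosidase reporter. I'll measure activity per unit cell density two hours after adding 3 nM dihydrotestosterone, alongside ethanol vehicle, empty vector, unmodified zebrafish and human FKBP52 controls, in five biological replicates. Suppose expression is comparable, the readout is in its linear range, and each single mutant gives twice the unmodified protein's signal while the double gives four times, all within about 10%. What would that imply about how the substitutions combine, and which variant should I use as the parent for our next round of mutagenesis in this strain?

The substitutions would be combining multiplicatively, as expected if they act independently on reporter output, and you should use the A111V/T157R double mutant as your next parent.

Each change doubles the signal whether or not the other is present, so the predicted double is 2 × 2 = 4, matching your result. Simply adding the increments would give three times the unmodified signal, which fits less well at your precision. For the analysis, fit log activity with a term for each substitution and their interaction, treating replicate as a block. Report the interaction with its confidence interval, which should be centred near zero. Comparable expression and a linear readout mean that neither protein abundance nor assay saturation explains the pattern.

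Yeast is a foreign host, and the fold effects could differ among vertebrate chaperones. That would matter for a claim about fish or human cells, but all your variants share one background and the next round uses that same strain. The double mutant is the most active starting point in exactly the system where you will screen.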